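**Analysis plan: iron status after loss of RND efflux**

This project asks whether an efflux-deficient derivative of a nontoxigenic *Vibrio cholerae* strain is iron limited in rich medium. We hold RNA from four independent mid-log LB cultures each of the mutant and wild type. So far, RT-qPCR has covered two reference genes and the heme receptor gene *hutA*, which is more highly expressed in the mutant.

Iron status will remain undetermined until we test other Fur targets and CpxR dependence. Efflux loss activates the Cpx envelope stress response, which can raise *hutA* while Fur repression remains intact.

**Measurements.** We will assay the stored RNA for *irgA*, *tonB1*, *vibF* and the Cpx indicator *cpxP*. We will then repeat all assays in both strains alongside their *cpxR* deletions.

**Calculation.** For each gene, ΔCt is target Ct minus mean reference Ct, and ΔΔCt is mutant ΔCt minus that of the matching efflux-proficient strain. Assuming near-complete amplification efficiency, fold change is 2^(−ΔΔCt).

**Decision.** A lone *hutA* increase that disappears without CpxR will be assigned to Cpx, with no evidence of iron limitation in LB. Increases in several targets that survive the deletion will support Fur derepression.

**Controls.** Unchanged targets will count only if they respond to dipyridyl, starting at 130 µM for one hour, with and without equimolar iron, in all four strains. Suppression by supplemental iron will not decide the question, because iron shuts down Cpx, just as blocking siderophore synthesis does.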